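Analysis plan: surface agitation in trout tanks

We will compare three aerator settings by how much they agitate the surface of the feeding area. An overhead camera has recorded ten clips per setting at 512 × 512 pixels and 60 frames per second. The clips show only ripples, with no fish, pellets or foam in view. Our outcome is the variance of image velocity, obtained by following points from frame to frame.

We will use Kanade-Lucas-Tomasi tracking with a 129 × 129 pixel window and one pyramid level. Smaller windows seem more local, but even the default 31 × 31 with three levels can jump between similar ripples, inflating variance. A large window pools many ripples, and one level keeps the search nearby. The forward-backward error limit will be 8 pixels, since a strict limit can discard most tracks on water. Because these values rest on qualitative tuning, we will first inspect track overlays and check for isolated velocity spikes.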